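A band several times too heavy is easily dismissed on a protein blot. Yet claudin-23, a cell junction protein, can run that high in colon cells, probably because it stays in clusters. Trim the blot to the predicted size, and the protein seems absent.

A similar fate meets mammary cells grown singly in gel. Counting only visible growths misses founders whose families stay small, although replating the apparently empty wells reveals them. In each case, a picture of the typical success has become a condition for being counted.

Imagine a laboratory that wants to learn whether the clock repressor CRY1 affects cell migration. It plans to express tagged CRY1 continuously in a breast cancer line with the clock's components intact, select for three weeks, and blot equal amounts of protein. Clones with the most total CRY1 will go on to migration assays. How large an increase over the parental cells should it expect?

The question assumes that success has only one appearance, and sorting on that assumption leaves survivors that seem to confirm it. Here the stronger band corresponds to the predicted size or the visible growth. A working clone without it would be written off.

Analogy cannot tell us whether such clones exist, but limited evidence on CRY1 says that they can. Total protein can end up below parental, even with over ten times the mRNA and stronger repression of its targets. The probable reason is that CRY1 turns down both its own gene and the partners that shield it from destruction. No typical size of change is known.

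The laboratory should therefore expect no particular increase, and never demand one, even for a shortlist. It should confirm full-length protein with an antibody to the tag, keeping faint clones too. Then, much as the empty wells get a second assay, every tag-positive clone should be tested for a reproducible fall in DBP mRNA, a direct target, and chosen on that.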